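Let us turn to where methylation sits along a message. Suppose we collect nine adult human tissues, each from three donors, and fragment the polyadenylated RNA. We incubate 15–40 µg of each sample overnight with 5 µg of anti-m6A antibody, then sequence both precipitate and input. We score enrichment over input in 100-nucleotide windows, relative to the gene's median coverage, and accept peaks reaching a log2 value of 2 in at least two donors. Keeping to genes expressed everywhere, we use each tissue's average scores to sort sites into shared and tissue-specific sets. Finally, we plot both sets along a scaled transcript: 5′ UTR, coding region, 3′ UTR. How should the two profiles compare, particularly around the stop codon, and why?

The methyltransferase marks DRACH motifs but is largely excluded near splice junctions, so m6A accumulates in long internal exons and early in the last exon, usually near the stop codon. Because sequence and exon structure change little between tissues, these strong sites recur everywhere. Might we mistake differences in expression for differences in methylation? We have largely removed that possibility by normalising to input and keeping genes expressed everywhere. Our tissue-specific set instead collects weaker, more variable sites that cross the threshold only in some tissues.

We therefore expect shared sites to peak sharply around the stop codon, and tissue-specific sites to show a flatter profile, with proportionally more lying elsewhere along the message.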